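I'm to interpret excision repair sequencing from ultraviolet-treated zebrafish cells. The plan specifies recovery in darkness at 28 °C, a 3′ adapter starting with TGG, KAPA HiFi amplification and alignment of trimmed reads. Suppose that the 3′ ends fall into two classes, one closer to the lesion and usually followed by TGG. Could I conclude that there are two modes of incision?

That would mean inferring two originals from two products, with a reaction in between. Preparation can itself split one form into several. When dimethyl disulfide is used to locate a fatty chain's double bond, a neighboring acetate diverts the chemistry, and one compound emerges as two isomers.

My intervening reaction is PCR, and the supposed motif is also the start of my adapter. KAPA HiFi can amplify fragments that never received that adapter, probably by priming on their own TGG. Once trimmed, they end too near the lesion, with TGG next in the genome. My second mode could be manufactured.

For zebrafish this is only a suspicion, so I'll test it by plotting the frequency of TGG immediately downstream against read length. Mispriming should give an excess over chance that peaks in short reads. In that case I'll drop every read followed by TGG, however long, filter background sites identically, and only then ask whether two classes remain.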